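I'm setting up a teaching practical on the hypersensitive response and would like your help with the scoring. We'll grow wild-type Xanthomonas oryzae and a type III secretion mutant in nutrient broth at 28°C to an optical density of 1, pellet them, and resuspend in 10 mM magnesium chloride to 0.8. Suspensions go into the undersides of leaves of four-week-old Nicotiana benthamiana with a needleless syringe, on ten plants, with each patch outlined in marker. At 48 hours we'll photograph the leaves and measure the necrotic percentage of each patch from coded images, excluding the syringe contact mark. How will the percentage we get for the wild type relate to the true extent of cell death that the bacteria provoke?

The necrotic percentage should be a good measure of how much of the patch the bacteria have caused to die. Wild-type X. oryzae delivers type III effectors that trigger a nonhost hypersensitive response in N. benthamiana, and at this dense inoculum, collapse should be visible by 48 hours.

The figure would be an overestimate if the infiltration solution itself killed tissue. However, 10 mM magnesium chloride is a standard, mild carrier, at only roughly 30 milliosmoles per litre, far below the concentration of leaf cell sap. The water-soaked appearance normally clears within a few hours without leaving a lesion. The secretion mutant receives the same solution and handling, so its patches, which should stay essentially free of necrosis, would reveal any such injury. You have also excluded the syringe mark and coded the images.

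The straightforward reading holds. The wild-type percentage should closely track the area of bacterially provoked tissue death at 48 hours, within ordinary tracing error, and students can attribute its excess over the mutant to type III secretion.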